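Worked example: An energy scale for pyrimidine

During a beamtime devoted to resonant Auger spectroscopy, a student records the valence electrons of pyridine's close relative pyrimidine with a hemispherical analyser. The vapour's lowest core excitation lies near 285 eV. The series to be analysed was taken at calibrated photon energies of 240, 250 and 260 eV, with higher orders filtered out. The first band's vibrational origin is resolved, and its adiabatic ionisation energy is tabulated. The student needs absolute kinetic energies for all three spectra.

The usual approach assigns the adiabatic ionisation energy to the first band's origin, and its weakness is that the origin can become unrecognisable on a core resonance. Nuclear motion in the core-excited state redistributes vibrational intensity, so an excited level may be mistaken for the origin. Kinetic energies then come out too high by roughly one to a few tenths of an eV. In those circumstances, one calibrates on the band whose envelope differs least from its direct counterpart.

Here, however, the highest photon energy is about 25 eV below the lowest core excitation. No core-excited state is populated, and all three spectra arise from direct photoionisation. The resolved origin is therefore the right reference, and there is no need to search for a steadier band.

1. Take the tabulated adiabatic ionisation energy, BE_ad, and note its uncertainty. Make sure that it is not the vertical value, which describes the band maximum.
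2. Fit the origin in each spectrum to obtain its measured kinetic energy, KE_origin. Include neighbouring vibrational peaks in the fit wherever they overlap it.
3. Calculate where the origin should lie, hν − BE_ad, using that spectrum's photon energy.
4. Find the correction, Δ = (hν − BE_ad) − KE_origin. A positive value means that the analyser reads low.
5. Add Δ to the entire kinetic energy axis. Binding energies follow by subtracting the corrected kinetic energies from hν.
6. Overlay the three spectra on the binding energy scale. The higher bands should coincide in position, although their relative heights may vary with photon energy.
7. Combine the uncertainties of the photon energy, the tabulated value and the fitted position, adding them in quadrature if they are independent.

The student reports the three corrections together with the reference energy used.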